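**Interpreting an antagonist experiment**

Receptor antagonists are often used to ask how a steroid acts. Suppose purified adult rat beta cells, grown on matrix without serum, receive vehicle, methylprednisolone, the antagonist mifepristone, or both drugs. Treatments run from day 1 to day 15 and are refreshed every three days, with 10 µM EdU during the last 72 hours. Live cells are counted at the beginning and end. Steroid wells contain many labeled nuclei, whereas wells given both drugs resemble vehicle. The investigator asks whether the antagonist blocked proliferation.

Most people would first compare the steroid's effect with and without the antagonist, and here that is the right analysis. Culture age undermines such a comparison when the steroid is first added late. By day 6, previously untreated cells may no longer proliferate in response to glucocorticoids, although they remain viable. In this example every treatment began on day 1. Exposure started by day 3 and then maintained keeps recruiting cells for about two weeks, so the day 15 readings can be analyzed as they stand.

Begin by dividing labeled nuclei by total nuclei in each well, using one scoring rule for all four groups. Average replicate wells from the same cell preparation, since the preparation is the independent unit.

Next, calculate two differences for each preparation. Steroid minus vehicle gives the unopposed response. Both drugs minus antagonist alone gives the response that remains. Subtract the second difference from the first to estimate how much was blocked, and report the mean across preparations with its confidence interval.

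Then examine cell number. Use whole-well counts from parallel cultures stained with Hoechst and propidium iodide, excluding the cells that take up propidium iodide. Divide each final count by the starting count and also by the final vehicle count. The steroid alone should give something like a 50% gain. This step matters because a change in DNA labeling need not produce a change in population size.

Finally, check the antagonist and combination wells for cell loss. A treatment that kills or detaches cells can lower the readouts without specifically opposing the steroid.

If the steroid raises labeling and counts, and the antagonist removes both gains without causing cell loss, conclude that it blocked the proliferative response. This supports a role for the glucocorticoid receptor, with the usual qualification that mifepristone also acts on the progesterone receptor. The experiment does not need rescheduling.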